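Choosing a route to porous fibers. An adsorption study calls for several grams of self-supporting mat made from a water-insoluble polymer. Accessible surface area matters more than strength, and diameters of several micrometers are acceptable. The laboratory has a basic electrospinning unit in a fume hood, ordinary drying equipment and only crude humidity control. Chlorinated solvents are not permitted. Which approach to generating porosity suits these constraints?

I'd first try 20 wt% ethyl cellulose (10 mPa·s grade) in 8:2 ethanol/water by weight, spun downward at 15 kV, 20 cm and 100 to 150 mL/h. Intermediate rates sputter, but fast feed can steady the jet, giving grams of weak, porous mat within an hour, probably through phase separation as ethanol evaporates. The window may vary by rig and surface area is modest, so check fibers and uptake.

For more area, try polyacrylonitrile (PAN) with sacrificial PVP, which depends relatively little on humidity. Start with 1:1 PAN to PVP (K30 extracts easily) at 14 to 18 wt% total in DMF, around 15 kV, 15 to 20 cm and 1 mL/h. Keep DMF in the hood, as it is a reproductive toxicant. Expect under 0.1 g per hour, so allow a week or two.

Wash in water at 70 to 80 °C for a day with several changes, rinse in ethanol to limit pore collapse, and dry at 40 to 50 °C. Test a small piece first by mass loss, FTIR and uptake against plain PAN, because residual PVP affects adsorption.

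If leaching gains you little area, a few percent water in PAN/DMF can give porous fibers without sacrificing half your solids, though the solution gels easily.

For hydrophobic adsorbates, 20 to 30 wt% polystyrene in THF/DMF gives thick, porous fibers quickly, but only above roughly 45% humidity. Whichever you use, pool your batches before the study.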